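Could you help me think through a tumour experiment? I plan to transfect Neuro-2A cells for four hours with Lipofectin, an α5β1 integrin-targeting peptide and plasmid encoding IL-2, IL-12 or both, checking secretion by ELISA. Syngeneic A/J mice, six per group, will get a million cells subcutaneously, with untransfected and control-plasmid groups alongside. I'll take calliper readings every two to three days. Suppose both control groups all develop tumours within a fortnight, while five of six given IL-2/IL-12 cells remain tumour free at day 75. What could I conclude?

You could conclude that expressing IL-2 and IL-12 strongly reduces the ability of Neuro-2A cells to establish tumours, most plausibly by provoking immune rejection. Five of six tumour free against none of six gives a two-sided Fisher's exact P of about 0.015, although the size of the effect is imprecise with so few mice.

Might transfection simply have left the cells unable to grow? Your control-plasmid cells received the same lipid, peptide and four-hour exposure, yet formed tumours in every mouse within a fortnight, just as untransfected cells did. Transfection damage therefore does not explain the protection. Nor is a modest delay in growth a good explanation, since day 75 is more than five times the interval the controls needed.

Both cytokines activate T cells and natural killer cells, which can also eliminate the untransfected cells in the inoculum. Whether the combination beats either cytokine alone depends on your single-cytokine groups. The natural next step is to rechallenge the survivors with unmodified Neuro-2A cells, alongside naive mice, to test for lasting immunity.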